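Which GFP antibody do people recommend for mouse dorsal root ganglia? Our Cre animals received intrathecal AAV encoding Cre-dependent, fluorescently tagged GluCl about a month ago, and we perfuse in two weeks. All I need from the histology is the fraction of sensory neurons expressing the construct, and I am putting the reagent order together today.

Staining the tag is the usual choice, but here protein levels can be too low to tell positive neurons from negative ones, so you would probably undercount. Order an RNAscope probe matching the tag's mRNA instead. Process companion sections with a negative-control probe, image them identically, and report the fraction of neurons exceeding that background's mean by over two standard deviations. Quantify leak in Cre-negative mice that received the same AAV. The warning about antibodies comes from one laboratory's experience; trust yours only if it separates cells cleanly and matches hybridisation on neighbouring sections.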